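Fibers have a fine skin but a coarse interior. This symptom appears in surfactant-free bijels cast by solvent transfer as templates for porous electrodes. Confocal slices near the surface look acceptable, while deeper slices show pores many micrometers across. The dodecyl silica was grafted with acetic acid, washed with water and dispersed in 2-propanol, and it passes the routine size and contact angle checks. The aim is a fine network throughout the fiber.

The likely cause is that the silica was still acidic when it left water. Washing three times only brings it to about pH 3, and transfer at pH 3–5 favors coarse pores and steep radial gradients. A passing contact angle does not exclude this, since the angle moves only around ten degrees between acidic and mildly basic preparations. Lowering charge to speed adsorption is the wrong remedy, because the more ionized particles give domains about a tenth the size.

To correct it, put a pH electrode in the washed aqueous dispersion and add 0.1 M NaOH dropwise to pH 7–8. Begin with pH 8 for 13% grafting or pH 7 for 17%. Keep clear of pH 10, above which silica dissolves. Follow with two rounds of centrifugation and redispersion in 2-propanol, ending at 30–40 wt%, and recast.

To confirm the repair, look for unchanged particle size, slightly more negative mobility and small pores all the way to the center. These targets rest on a single silica and liquid system, so screen pH against grafting if yours differs.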